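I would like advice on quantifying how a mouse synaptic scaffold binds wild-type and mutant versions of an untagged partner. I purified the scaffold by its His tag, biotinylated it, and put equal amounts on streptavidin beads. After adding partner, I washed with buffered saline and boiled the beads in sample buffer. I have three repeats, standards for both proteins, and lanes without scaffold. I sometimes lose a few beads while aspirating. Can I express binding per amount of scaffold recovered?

Yes, you can. That ratio misleads when binding changes how much bait stays on the beads, as can happen when imidazole washes loosen a His tag from metal resin. Your scaffold is held by biotin and streptavidin, which withstand saline washes whether or not a partner is bound.

Convert the bands to pmol, subtract the matching no-scaffold background from the partner, and divide by the scaffold recovered in that lane. This compensates for aspirated beads. Then divide the mutant value by the wild-type value at the same dose within each repeat, and report the mean and spread.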